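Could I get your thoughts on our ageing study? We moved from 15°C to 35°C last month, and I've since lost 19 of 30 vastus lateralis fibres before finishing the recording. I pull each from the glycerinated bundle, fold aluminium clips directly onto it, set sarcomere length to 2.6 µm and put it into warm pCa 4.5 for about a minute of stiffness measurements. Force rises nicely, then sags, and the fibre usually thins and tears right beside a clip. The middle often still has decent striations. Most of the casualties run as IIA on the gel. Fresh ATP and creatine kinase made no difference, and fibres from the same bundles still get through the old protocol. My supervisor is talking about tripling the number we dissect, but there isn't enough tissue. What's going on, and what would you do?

Your fibres are most likely failing at the attachment. The clip crushes the sarcomeres beside it, and at 35°C the healthy middle pulls hard enough to stretch them until they tear. With the right preparation, human IIA fibres as well as type I can tolerate about three minutes of activation even at 37°C, so your minute is realistic. Survival at 15°C suggests the tissue is fine, so I'd change two things together before dissecting more.

First, fix the ends with glutaraldehyde so the clips grip cross-linked tissue. With the fibre in cold rigor solution, apply a tiny amount of about 5% glutaraldehyde to the last 0.5 mm of each end, adding toluidine blue so you can see its spread. Rinse well, return to relaxing solution and clip within the fixed region, leaving a little fixed tissue beyond each clip's inner edge. Use separate tools and fume extraction, and practise on rodent fibres.

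Second, make the run gentler. Activate once at 15°C, relax and reset sarcomere length, then warm in relaxing solution over one to two minutes. Soak in low-EGTA preactivating solution, activate and measure stiffness using length changes of about 0.05%, since large ones damage warm fibres. Check that the solutions are at the intended pH at 35°C, because imidazole drops about 0.4 units between 15 and 35°C.

Try six fixed and six unfixed fibres from the same bundles with this protocol, watching the ends. If only unfixed fibres tear, you have your answer. If fixed ones break at the clip, check for burrs, overtightening or misalignment. If the middle deteriorates, shorten the warm exposure, which also limits phosphate and ADP accumulation in the core: activate at 1 to 5°C, transfer to 35°C for two to five seconds and relax cold. Split the measurements across several short contractions if necessary. Settle for 25 to 30°C only as a last resort.

Exclude fibres whose force falls over 10%. With practice you may lose only one in ten or fewer of either type, but check your own rate before budgeting tissue.

Fixation reduces end compliance, so use the unfixed segment as fibre length and don't pool old and new stiffness data. It's also worth telling your supervisor that tripling the numbers would still select for the toughest IIA fibres, which could hide the ageing effect you're looking for.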